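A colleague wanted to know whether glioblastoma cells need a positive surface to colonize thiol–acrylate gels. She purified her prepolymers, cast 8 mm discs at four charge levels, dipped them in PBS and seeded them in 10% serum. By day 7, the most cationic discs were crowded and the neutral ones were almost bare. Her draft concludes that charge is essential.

That conclusion is premature. Briefly rinsed gels may retain residues that hinder attachment, even with purified prepolymers, and high charge can hide the harm. She should dialyze cured discs of every formulation against water for several days, changing it daily, then seed them beside rinsed discs, disinfecting both sets identically. If neutral discs recover and the cationic-to-neutral density ratio nears one, charge is not essential. The residue explanation is unproven and the evidence is narrow, so she needs this check. Until then, her claim covers only the gels as prepared.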